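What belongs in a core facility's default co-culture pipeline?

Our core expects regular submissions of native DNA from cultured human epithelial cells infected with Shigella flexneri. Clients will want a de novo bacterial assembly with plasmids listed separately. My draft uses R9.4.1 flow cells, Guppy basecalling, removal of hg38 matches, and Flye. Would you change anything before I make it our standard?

Add a filter between host removal and Flye that passes only reads with 6-methyladenine in at least one Dam recognition site. Use Guppy's all-context model, save its modification tags, and find the sites within each read, so no bacterial reference is needed. Shigella has Dam methylase, while human cells have none.

Your draft would hand clients human repeats posing as plasmids, plus a chromosome knotted together with the largest plasmid. The filtered reads deliver the true plasmids and the chromosome, though possibly in a few fragments. Make the filter standard for these submissions.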